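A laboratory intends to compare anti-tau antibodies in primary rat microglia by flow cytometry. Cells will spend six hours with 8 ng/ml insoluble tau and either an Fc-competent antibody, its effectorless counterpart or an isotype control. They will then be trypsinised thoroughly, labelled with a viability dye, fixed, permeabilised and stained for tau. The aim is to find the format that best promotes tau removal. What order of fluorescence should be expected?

Tau stuck to the outside of cells is the familiar concern, but trypsin should remove most of it. What remains troublesome is that throughput is being estimated from an inventory. A compartment that empties quickly holds little even when busy, and one that empties slowly fills even on a modest supply. Thus cells whose mitochondria release more cytochrome c can have less of it in their cytosol, probably because they shed it in vesicles.

For tau, the relevant outlet is the lysosome. If the Fc-competent antibody accelerates digestion enough, its cells will be dimmest, and the effectorless format could be chosen by mistake.

Imaging of primary mouse microglia gives just this order. Fc-competent IgG1 can yield 0.3–0.7 of control, and effectorless antibody about 2, apparently because its complexes are internalised but poorly cleared. Rat cells in a cytometer may follow suit, but both the species and the detection method differ, so the direction needs checking.

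Choose an endpoint at which control tau is well above background. Titrate bafilomycin from one hour before exposure, with and without antibody. It should restore a signal lost through lysosomes, though it will not isolate uptake. If the Fc-competent antibody lowers fluorescence, and both the drug and the effectorless format reverse the fall, rank by lowering relative to isotype across three preparations.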